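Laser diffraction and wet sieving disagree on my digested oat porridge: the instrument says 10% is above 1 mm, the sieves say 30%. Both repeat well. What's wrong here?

Probably nothing is faulty, but I'd trust the sieves more above 1 mm. Laser diffraction reports the volume of equivalent spheres and is weakest at the coarse end, while sieves sort by width and report mass. A gap this large usually has additional causes, likeliest first:

1. The laser misses coarse pieces, which settle, escape the pipette or exceed its range. Check the upper size limit, add whole subsamples and average longer measurements.
2. The pump breaks up soft lumps. If D90 falls over successive readings, omit ultrasound and use the lowest speed that keeps everything suspended.
3. The sieves retain too much, because viscous oat beta-glucan traps fines and water. Load less, rinse gently until the washings run clear, and use dry weights.

To tell these apart, rinse and dry the 1 mm fraction from one portion. If it drops towards 10%, the sieving was responsible. Circulate a matching portion through the instrument, then drain and sieve it identically. Less retained material points to breakage, while the same amount points to sampling or detection. Express both against washed, insoluble dry solids, since the laser cannot see dissolved material.

If they still disagree, sieve at 1 mm, run only what passes through the laser, and report the two fractions with their dry masses.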